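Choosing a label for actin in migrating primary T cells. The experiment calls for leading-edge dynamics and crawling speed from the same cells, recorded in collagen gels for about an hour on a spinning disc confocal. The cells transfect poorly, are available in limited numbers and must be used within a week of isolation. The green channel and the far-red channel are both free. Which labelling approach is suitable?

I would use Lifeact-EGFP, delivered by mRNA electroporation. Primary T cells that take up plasmids poorly usually accept mRNA well, with good survival and expression within hours, and Lifeact follows the fast actin turnover at the leading edge.

Start with about 1 to 2 µg of capped, polyadenylated mRNA per million cells in a 20 µl cuvette, using the manufacturer's T cell programme. Return them to warm medium, with IL-2 if activated, and image 12 to 24 hours later. Choose dim to moderate expressers, because high Lifeact levels alter actin dynamics.

The alternatives depend on what you have available:

- SPY650-FastAct is the best choice if you cannot spare cells for electroporation. Try 1:1000 to 1:2000 for one to two hours and keep it in the gel, but confirm that it labels protrusions without slowing the cells.
- Lentiviral Lifeact, or retroviral for mouse cells, suits activated cells if virus is ready. Transduce a day or two after activation and image on days five to seven.
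- Lifeact-GFP mice avoid delivery altogether if you work with murine cells.

I would avoid SiR-actin, which favours stable filaments, labels the leading edge poorly and can stabilise actin.

Embed the cells in about 1.5 to 1.7 mg/ml collagen and image at 37°C with CO2, using a 40x or 60x water or silicone objective. Take stacks every 20 to 30 seconds for speed, with one or two minute bursts of shallow stacks every 2 to 3 seconds for edge dynamics. Stay at least 20 µm above the glass so that the cells are crawling in 3D.

With Lifeact in green, a low dose of CellTrace Far Red gives you an outline for tracking and a volume reference to distinguish actin enrichment from cell thickness. Before committing a whole preparation, compare speeds with mock-electroporated and untreated cells in brightfield. Healthy activated T cells typically manage roughly 5 to 15 µm/min.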